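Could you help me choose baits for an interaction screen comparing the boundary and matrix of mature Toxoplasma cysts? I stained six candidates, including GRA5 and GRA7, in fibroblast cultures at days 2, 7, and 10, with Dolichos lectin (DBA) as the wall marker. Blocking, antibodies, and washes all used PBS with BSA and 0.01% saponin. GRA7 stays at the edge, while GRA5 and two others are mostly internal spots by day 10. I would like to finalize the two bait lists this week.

Lists drawn from these images could put boundary proteins in your matrix group, and every interaction you recovered would inherit that label. Cysts grow more sensitive to detergent with age. Even 0.01% saponin, left in the buffers, can remove peripheral GRA5 from something like half of the oldest cysts. GRA7 tolerates this exposure, so its intact rim cannot vouch for the others.

Reassign the candidates as follows.

1. Prepare three coverslips per candidate and age, starting with days 2 and 10. Fix for 10 minutes in 4% paraformaldehyde and quench in 0.1 M glycine.
2. Give the first 0.01% saponin for just 10 minutes. Rinse, then block, stain, and wash without any detergent. This coverslip matters most for your lists.
3. Block the second for 30 minutes at room temperature with 0.01% saponin, and retain it throughout. You need this because the pulse leaves walls DBA-negative at days 1 to 3.
4. Handle the third like the second, substituting 0.2% Triton X-100. It shows what extraction looks like, and reveals the wall if you add day 1.
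5. Pick cysts under transmitted light and verify them with a bradyzoite marker.
6. For each condition, divide cysts with a peripheral signal by all cysts imaged.
7. Where DBA shows, outline the widest plane, measure concentric one-pixel layers, subtract background, and scale each channel to its maximum. A peak at or just outside DBA suggests wall or membrane, which confocal images cannot cleanly distinguish.

Put any candidate that keeps its day-10 rim after the pulse on the boundary list, whatever continuous saponin shows. Keep matrix assignments provisional. Internal spots may be displaced protein or protein that antibodies can now reach, and a dark center after the pulse does not establish absence. This behavior is known from only one strain in fibroblasts, so let your own paired coverslips decide.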